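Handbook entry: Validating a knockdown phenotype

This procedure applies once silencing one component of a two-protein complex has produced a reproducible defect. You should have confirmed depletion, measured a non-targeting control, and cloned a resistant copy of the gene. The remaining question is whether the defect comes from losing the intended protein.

1. Give knockdown cells empty vector, resistant target, partner, or both subunits. Always include the pair, because even an untargeted partner may be too scarce to stabilize added target.
2. Express both in the same cells at the same time, so they can assemble.
3. Compare each group with knockdown and control. Recovery with only the pair supports specificity.
4. Never declare an off-target effect solely because the target alone fails, since unpaired protein may aggregate. Evidence across complexes is limited, so let these groups show whether yours needs its partner.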